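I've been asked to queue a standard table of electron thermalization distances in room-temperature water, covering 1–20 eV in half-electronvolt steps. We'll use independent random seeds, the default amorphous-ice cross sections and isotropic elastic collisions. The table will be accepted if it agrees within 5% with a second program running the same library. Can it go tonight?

Both the calculation and its test rest on one dataset, taken from a phase we aren't simulating. When two methods share an input, they share its faults, and their agreement can't reveal them.

For us that input is ice elastic scattering, which can be too weak for liquid water across just this range. Both programs could overshoot together, and I'd certify inflated distances. The cause isn't known, and experience elsewhere is mixed, so I should test it against measurements.

The table can wait while I load liquid-based elastic mean free paths with their matching angular data. A blanket correction to the ice values wouldn't hold across energies. I'll also rewrite the acceptance test to require agreement with photoinjection below 2.5 eV and with radiolysis, about 7–8 nm root-mean-square, at 8–14 eV, multiplying any quoted Gaussian spur width by √3 first.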